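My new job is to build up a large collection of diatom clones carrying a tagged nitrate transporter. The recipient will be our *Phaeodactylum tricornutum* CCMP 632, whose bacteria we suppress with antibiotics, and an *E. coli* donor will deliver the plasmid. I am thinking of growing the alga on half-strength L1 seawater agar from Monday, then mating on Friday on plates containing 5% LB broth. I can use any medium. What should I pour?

If I rushed ahead, I would take Friday's yield for the best this culture can do, when it would be under half of that. It is tempting to assume that an alga has no use for broth. Yet antibiotic-kept CCMP 632 gives over twice the cells after four days on agar with 5% LB, and over twice the colonies per cell once mated. Broth in the mating plates alone does not supply that gain. I will pour half-strength L1, 1% agar and 5% LB for both Monday and Friday.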